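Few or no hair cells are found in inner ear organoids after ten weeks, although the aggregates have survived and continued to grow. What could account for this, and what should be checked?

The likeliest explanation is that otic induction failed in the first two to three weeks. Aggregates grow well as neural tissue, skin or cartilage, so size says little. Assuming human cultures, hair cells should be present by ten weeks.

The main causes, in order, are:

- Early BMP signalling was wrong. Too little gives neuroectoderm, while too much favours epidermis. BMP4 activity varies between lots and suppliers, so a copied dose can be far off. Titrate fresh BMP4 across 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/ml. On day 3, measure the outer epithelium in brightfield on about ten aggregates per dose, aiming for a mean near 36 µm (roughly 30 to 42). More BMP4 makes it thinner. It should be TFAP2A and E-cadherin positive in the first week.
- Placode formed but did not become otic vesicles. Check the timing of FGF2 and LDN (around day 3 or 4) and CHIR (about 3 µM from day 8), and replace old stocks. Expect PAX8 by about day 12 and PAX2/SOX10 vesicles by days 18 to 25.
- Hair cells are present but were missed. They occur in small patches in only some aggregates, so use serial sections or cleared whole mounts of at least ten. Stain for MYO7A and POU4F3, with inner ear tissue as a positive control.
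- Vesicles formed but stayed nonsensory or degenerated. Large aggregates become hypoxic, so use gentle agitation, fewer per dish and more frequent feeding. Leave out gentamicin and streptomycin, which can damage hair cells.

The quickest way to distinguish these is to stain the existing aggregates for the hair cell markers plus SOX2, SOX10 and E-cadherin. No SOX10 positive epithelium points to failed induction, especially alongside neural rosettes or keratinised cysts. Otic epithelium without SOX2 suggests a nonsensory fate. SOX2 positive patches within it without hair cells suggest delay, so allow another two to three weeks, perhaps testing 10 µM DAPT on a subset for several days.

For the next run, fix samples around days 6, 12 and 21, and only continue conditions that make otic vesicles. The thickness target assumes healthy lines as 3,500-cell aggregates in E6 and may not hold in every lab, so check it by carrying several doses to day 21. If none make otic vesicles, check the starting cells' pluripotency and karyotype, try another Matrigel lot, and run a proven line alongside.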